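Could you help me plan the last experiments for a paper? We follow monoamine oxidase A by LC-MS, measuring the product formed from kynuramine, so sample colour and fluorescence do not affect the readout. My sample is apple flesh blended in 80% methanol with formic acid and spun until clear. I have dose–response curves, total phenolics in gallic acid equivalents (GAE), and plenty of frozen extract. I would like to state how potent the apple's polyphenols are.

Your most important remaining experiment is to remove the protein and assay again. Thaumatin-like protein can stay dissolved through this extraction, and the protein fraction from apple inhibits monoamine oxidase A at low micromolar concentrations. LC-MS records that inhibition as faithfully as any other, and an IC50 in GAE credits it all to polyphenols.

1. Load extract corresponding to 20–35 mg of flesh on a reducing 15% SDS-PAGE gel, with sample buffer as the control. Stain with Coomassie. Look near 33 kDa, even though the predicted mass is about 26 kDa. Identify the band by mass spectrometry before naming it.

2. Estimate protein by Bradford to accompany your phenolic values. Compare the estimate with band intensity, since polyphenols interfere.

3. Inject 1 mL onto a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Run at 1 mL/min, watch 280 nm, and collect protein near 0.6 column volumes.

4. Continue collecting, because the resin holds polyphenols back until roughly 0.9 and 1.3 volumes. Recover the last pool by injecting 1 mL of 1 M NaOH, and neutralise it immediately to limit degradation.

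5. Verify on a second gel that the polyphenol pools have lost the band, then repeat Folin–Ciocalteu on each.

6. Put the crude extract, protein fraction and pools through your LC-MS assay. Match the blanks to each buffer, especially as salts can suppress ionisation. Give protein potency in protein units and pool potency in GAE.

7. Approximate the protein's share as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50. This assumes additivity, which may fail, so base your claim on the measured pools.

Support for this comes from a single cultivar in vitro, and polyphenols bound to the protein may contribute to its activity. Your own fractions will show how much it matters in your apples.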